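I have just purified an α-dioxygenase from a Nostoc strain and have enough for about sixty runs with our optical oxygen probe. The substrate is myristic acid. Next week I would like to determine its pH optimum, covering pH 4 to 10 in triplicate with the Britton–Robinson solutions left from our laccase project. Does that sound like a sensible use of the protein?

Triplicates are sensible, but change the solutions. Britton–Robinson buffer puts phosphate into every run, and phosphate can cost these enzymes much of their activity. The loss need not be equal across the range, so even a curve scaled to its maximum could show a false optimum. PIPES, HEPES and MOPS are risky substitutes.

Titrate three individual buffers at 25 °C for use at 0.1 M. Cover pH 4, 5 and 6 with acetate, 7, 8 and 9 with Tris–HCl, and 9 and 10 with glycine–NaOH. That takes 24 runs. Give each 2 mM myristic acid and 1% (v/v) Triton X-100, take the initial slope, and verify the starting and final pH.

Graph the buffers separately. Disagreement at pH 9 signals a buffer effect, while weak activity in acid may partly reflect undissolved substrate.

Save the remaining protein to confirm any sharp peak in another buffer. Evidence across this family is sparse, so you can also test your mixture, accepting it only if it matches the individual buffers throughout.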